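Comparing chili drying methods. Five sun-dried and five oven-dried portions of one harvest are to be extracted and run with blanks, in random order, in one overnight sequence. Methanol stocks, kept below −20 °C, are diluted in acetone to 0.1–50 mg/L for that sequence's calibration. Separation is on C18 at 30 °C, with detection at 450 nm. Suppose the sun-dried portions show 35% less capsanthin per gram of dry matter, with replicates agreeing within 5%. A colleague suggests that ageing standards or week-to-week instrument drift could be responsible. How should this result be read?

HPLC with external calibration converts each capsanthin peak area into a concentration using the response of standards run alongside it. Here, one calibration curve serves all ten portions. An error in the slope of that curve multiplies every result by the same factor, which cancels when one group is divided by the other.

For ageing standards or drift to create the difference, they would have to affect the sun-dried and oven-dried extracts differently. Suppose the stock had lost 10% of its capsanthin despite cold storage. Both groups would read about 11% too high, but the sun-dried value would still be 65% of the oven-dried value. Week-to-week drift has no opportunity to act, because everything is measured in one night. Any change during that night is spread across both groups by the random injection order, and would appear mainly as scatter among replicates. That scatter is within 5%, far smaller than the 35% gap.

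The colleague's explanation therefore cannot account for the result. The sun-dried portions of this harvest contain about 35% less capsanthin than the oven-dried portions, and because the figures are per gram of dry matter, residual moisture is already allowed for. This is consistent with greater pigment oxidation during long exposure to light and air. Report both means with their standard deviations and a confidence interval for the difference, and conclude that oven drying preserved capsanthin better under these conditions.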